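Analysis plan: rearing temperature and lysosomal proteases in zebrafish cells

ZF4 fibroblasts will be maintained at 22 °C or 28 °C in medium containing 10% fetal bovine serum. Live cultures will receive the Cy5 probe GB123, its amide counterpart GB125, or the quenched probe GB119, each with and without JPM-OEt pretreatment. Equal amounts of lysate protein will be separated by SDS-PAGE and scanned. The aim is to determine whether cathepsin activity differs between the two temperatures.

Serum albumin can acquire label from non-quenched Cy5 cathepsin probes without any warhead reaction and retain it during SDS-PAGE. We therefore anticipate a prominent band near 66 kDa in both GB123 and GB125 lanes, persisting after inhibitor, and a faint one in GB119 lanes. This band will not be grounds for rejecting a gel or a reagent.

A band will enter the analysis only if JPM-OEt suppresses it and it is absent with GB125. Candidates are expected at approximately 24–35 kDa. Amide labeling in that range will suspend scoring until explained.

The primary outcome will be each qualifying GB123 band's background-subtracted intensity, expressed as the ratio of 22 °C to 28 °C on the same gel. Total lane fluorescence will not be used, because albumin would dilute a real difference and unequal serum carryover could create a false one. Albumin intensity will be tabulated separately. GB119 results will be secondary, as that probe may overlook cathepsin B.

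These expectations have only narrow, qualitative support, so a pilot gel will establish the GB125 pattern in zebrafish cells.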